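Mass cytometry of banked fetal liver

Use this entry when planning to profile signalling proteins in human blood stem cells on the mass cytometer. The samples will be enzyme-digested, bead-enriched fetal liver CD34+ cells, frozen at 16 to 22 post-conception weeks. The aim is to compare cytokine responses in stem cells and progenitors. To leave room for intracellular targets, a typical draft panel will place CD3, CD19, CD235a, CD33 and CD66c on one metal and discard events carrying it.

1. Take CD33 and CD66c off the shared metal. Both are broadly expressed on these CD34+ cells, so the draft gate would reject much of the sample, perhaps including stem cells. Once signals are pooled, you cannot tell which antibody caused a cell's rejection.

2. Assign each its own metal and stain a pilot aliquot. Titrate the antibodies and block Fc receptors to limit background. Include a viability reagent, CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if space allows, so that stem cells can be identified directly. Record the clones, which may affect the positive fraction.

3. Set boundaries on fetal cells with metal-minus-one controls, the counterpart of fluorescence-minus-one controls. The bulk of the cells may be positive, so the main peak cannot be assumed to mark background.

4. Gate live, single CD34+CD38−CD45RA−CD90+CD49f+ cells and display CD66c against CD33 for each donor. Report intensity alongside percentage when there is no clear break, because the percentage then depends heavily on the boundary. Do not label positive cells myeloid-committed, as that requires sorting and functional assays.

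5. Before excluding with either marker, calculate the share of this gate you would lose to each and to the two together. Count the joint loss from the plot, because expression may be correlated. Proceed only if the loss is negligible and a second donor agrees. For physical removal, also check recovery after a small trial depletion, since beads need not follow your gate.

6. Budget for the rarest population you must analyse, because it limits the comparison. For each stimulation condition, divide the events wanted by the product of that gate's frequency among CD34+ cells, viability, CD34 purity and recovery. Include instrument losses in recovery.

7. Build the standard panel with CD33 and CD66c as separate measurements, and compare cytokine responses without filtering on either.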